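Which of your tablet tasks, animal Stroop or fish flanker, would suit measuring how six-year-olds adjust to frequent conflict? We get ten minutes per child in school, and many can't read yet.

I don't have tasks of my own, but of the standard versions I would choose the fish flanker. It needs no reading, and two large buttons give usable response times in a noisy school.

For ten minutes, I would plan the following:

- Spend two minutes on instructions and about 12 practice trials with feedback, repeating them if needed.
- Run two blocks of about 48 trials, one 75% congruent and one 25% congruent, with order counterbalanced and a sticker break between them.
- Allow up to three seconds per response, with about a second between trials. Keep the tablet on a stand and the child's thumbs or fingers beside the buttons.

Adjustment appears as less interference in the mostly incongruent block. Analyse errors as well as correct response times. With only 12 trials in each rare condition, this supports group comparisons but not individual scores, and it cannot separate control from learning the frequent displays.

A picture-based animal Stroop is better if that distinction is central, because some animals can set the conflict frequency while others stay 50% congruent to test transfer. It may need voice recording and a second session, and you should first check that children know the animals.

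Pilot with five or six children, including the walk from the classroom if that counts against your time.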